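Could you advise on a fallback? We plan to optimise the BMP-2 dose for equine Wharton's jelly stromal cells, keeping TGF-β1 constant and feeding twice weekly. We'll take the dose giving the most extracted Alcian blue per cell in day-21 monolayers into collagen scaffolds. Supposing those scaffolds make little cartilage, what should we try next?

Before changing the scaffolds, consider that you'd have optimised a total. A treatment can raise a total through any of its contributors, including ones you don't want. Cells entering mitosis, for example, can gain mass faster because they swell, possibly by taking up ions, and the gain passes for biosynthesis.

Your extract contains dye from cell interiors as well as from deposited matrix. The winning dose might simply give the bluest cells, and expressing it per cell wouldn't reveal that.

These cells can stain as strongly as good cartilage formers while keeping the colour inside and building little in 3D. I can't predict how dose affects that, so repeat the series and image coded wells before extracting, with phase contrast alongside brightfield. Compare the fraction of fields containing extracellular blue, minus that in uninduced wells. The score is unvalidated, so ignore small differences. If no dose yields matrix between the cells, screen other lines the same way, starting with cord blood.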